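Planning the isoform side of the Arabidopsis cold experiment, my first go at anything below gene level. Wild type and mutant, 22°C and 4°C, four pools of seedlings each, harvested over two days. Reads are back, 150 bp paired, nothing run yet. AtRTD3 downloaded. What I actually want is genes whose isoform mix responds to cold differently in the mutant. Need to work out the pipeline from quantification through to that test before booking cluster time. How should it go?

I'll quantify with Salmon against AtRTD3, then test the genotype by temperature interaction on transcript usage with edgeR's diffSplice. Comparing two separate cold-response lists wouldn't show that the responses differ.

1. I'll check the harvest records first. If every group spans both days, day goes in the model. If day coincides with genotype or temperature, I can't separate it from that effect. Time of day matters too, since the clock affects splicing.

2. I'll run fastp and MultiQC, as 150 bp reads often run into adapter.

3. I'll index AtRTD3 with the TAIR10 genome as decoy and k = 31, then quantify with -l A --gcBias --seqBias --numGibbsSamples 100. Eight cores, 16 GB and two hours per sample should be ample, with one trial run before the array of sixteen.

4. In edgeR 4.6 or later, I'll import with catchSalmon and divide the counts by the overdispersion estimates, which accounts for ambiguity among AtRTD3's many similar isoforms. The benefit varies between datasets, so I'll compare plotBCV before and after, looking for ambiguous transcripts to rejoin the trend. The gene mapping must come from AtRTD3 too.

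5. After filterByExpr by group, I'll drop genes with one remaining isoform, normalise, and check the MDS plot, the mutant allele and cold markers such as COR15A.

6. I'll fit ~ 0 + group + day with glmQLFit, then give diffSplice (not the older diffSpliceDGE) the contrast (mutant cold minus mutant warm) minus (wild type cold minus wild type warm). The gene-level F-test p-value histogram should be flat apart from a peak near zero.

7. I'll keep genes at 5% FDR, prioritise those whose cold-induced change in isoform proportion differs between genotypes by at least 0.1, and plot all sixteen pools.

Interactions have less power than simple comparisons, so I'll run wild type cold versus warm as a positive control, expecting changes in clock genes such as LHY and CCA1. If the interaction list is thin, I'll pool transcripts into events with SUPPA2 and test the same contrast on logit-transformed inclusion in limma. If the mutant could create unannotated splicing, I'll add STAR and test junction counts. The best hits then get RT-PCR across all four groups.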